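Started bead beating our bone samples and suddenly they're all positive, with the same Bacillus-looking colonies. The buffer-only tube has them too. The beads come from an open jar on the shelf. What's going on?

The beads are almost certainly contaminating your samples. An open jar collects dust carrying Bacillus spores, and growth in the buffer-only tube shows that the source is in your processing. Spores survive both ethanol rinsing and bead beating.

Replace the jar, or wash the beads, dispense them into autoclavable screw-cap tubes and autoclave at 121 °C for 30 minutes with the caps loose, then dry them. Glass or zirconia beads can also be baked at 180 °C for two hours in glassware. Presterilized, prefilled tubes are the easiest option for precious specimens.

The buffer or the new tubes are the next suspects, particularly if your blank contained no beads. To check, drop a few jar beads into broth, and separately culture the buffer, a rinse from an empty tube, and uninoculated broth. You should have an answer in one or two days. If those are all clean, look for leaking caps and clean the beater's tube holder with fresh 10% bleach, followed by a water rinse.

Treat the Bacillus results since the change as presumed contamination, and remember that overgrowth may have hidden real pathogens. Reprocess any retained bone once a full blank with sterile beads comes up clean, and include that blank in every run. If any results were reported clinically, tell the treating team promptly.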